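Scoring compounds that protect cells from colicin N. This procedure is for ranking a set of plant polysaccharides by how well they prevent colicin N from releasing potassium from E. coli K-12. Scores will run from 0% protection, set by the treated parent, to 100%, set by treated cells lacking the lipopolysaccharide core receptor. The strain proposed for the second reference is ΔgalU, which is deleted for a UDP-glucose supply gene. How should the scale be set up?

Potassium escapes when bound colicin goes on to form pores. In short, low-dose runs, ΔgalU leaks almost like its parent, which would collapse your scale.

1. Choose ΔwaaF, because this transferase deletion removes the binding site, which a supply deletion need not do.
2. Run the parent, ΔgalU and ΔwaaF with and without colicin at your screening dose and duration, because a control must work under those conditions.
3. Let ΔwaaF define 100% protection once it matches untreated cells while the parent responds, since only then does the gap represent full protection.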